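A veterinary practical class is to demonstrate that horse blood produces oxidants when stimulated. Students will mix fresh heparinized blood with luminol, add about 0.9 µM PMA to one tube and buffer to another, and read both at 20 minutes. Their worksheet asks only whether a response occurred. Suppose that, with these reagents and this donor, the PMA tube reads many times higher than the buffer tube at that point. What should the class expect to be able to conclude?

The class can expect a clear positive answer. The buffer tube shows how much light blood and luminol give without the stimulant, so a signal far above it demonstrates a response to PMA.

The length of a recording becomes important when the aim is to measure peak height or total output. In equine patients tested at this dose, whole-blood chemiluminescence peaks at around 50–60 minutes, and that is a reasonable first estimate for a healthy donor. A recording that ends before the peak understates both quantities, so anyone measuring them should continue until the light clearly declines.

The worksheet asks for neither quantity. It needs only a yes or a no, and the two tubes are already well separated at 20 minutes. The stimulated tube may well go on brightening after the students leave, but that cannot undo the evidence that it responded.

The practical should therefore keep its 20-minute reading. Students should write down both values and conclude that PMA triggered an oxidative response in the blood.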